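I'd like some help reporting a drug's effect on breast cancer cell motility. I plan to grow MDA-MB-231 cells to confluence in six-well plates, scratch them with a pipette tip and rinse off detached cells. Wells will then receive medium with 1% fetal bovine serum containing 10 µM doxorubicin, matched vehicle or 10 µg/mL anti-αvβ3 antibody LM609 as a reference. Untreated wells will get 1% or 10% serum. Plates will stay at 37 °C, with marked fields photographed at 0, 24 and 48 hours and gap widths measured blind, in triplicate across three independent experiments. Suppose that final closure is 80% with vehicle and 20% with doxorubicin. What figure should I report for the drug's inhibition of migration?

My first calculation is (80 − 20)/80, or 75% less closure. To call that inhibition of migration, I need treated and vehicle wells to contain comparably healthy cells that differ mainly in how they move.

I wonder first about division. Using 1% serum slows it, but MDA-MB-231 cells may still divide in vehicle while doxorubicin stops them, so that contribution doesn't cancel. Alone, it probably wouldn't explain a 60-point gap.

Cell death worries me much more. Doxorubicin at 10 µM is roughly ten or more times the concentration that typically halves viable numbers of these cells over two to three days. After 48 hours of continuous exposure, I'd expect many to be dying, rounded or detached. That could account for most or all of the difference, and low serum won't prevent it. Neither LM609 nor the serum controls measures this toxicity, and dividing by viability wouldn't fix it, because closure isn't proportional to cell number.

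So I wouldn't report any figure for migration inhibition. I'd report that closure at 48 hours fell from 80% to 20%, a 75% relative reduction, at a concentration expected to be cytotoxic. To measure motility, I'd titrate into the nanomolar range, find a dose that keeps viability above roughly 90% in matched 1% serum monolayers, and measure over 8 to 16 hours, ideally tracking live, non-dividing cells.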